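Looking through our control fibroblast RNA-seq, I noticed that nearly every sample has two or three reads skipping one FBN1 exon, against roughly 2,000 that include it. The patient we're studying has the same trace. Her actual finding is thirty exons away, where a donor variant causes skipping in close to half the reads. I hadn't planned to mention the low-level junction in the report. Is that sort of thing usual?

Yes, that's entirely usual, and I'd leave it out of the report too. Two or three reads against 2,000 is about 0.1 to 0.15%, which is ordinary background. Splicing is slightly imperfect, and FBN1 is so highly expressed in fibroblasts that you get to see its rare mistakes. Most of its exons are also in frame, so skipped transcripts tend to escape nonsense-mediated decay and remain visible.

Your patient has the same trace as the controls, so it says nothing about her disease and needs no follow-up. It also takes nothing away from the real finding, thirty exons away. Skipping in close to half the reads is what you'd expect from a heterozygous donor variant that disrupts most or all transcripts from that allele.

For the report, I'd give the donor variant and reference transcript, the exon skipped, the junction counts and percentage in her compared with controls, and the predicted effect on the reading frame and protein. A sashimi plot of that region beside two or three controls will show it clearly, and you can go ahead and write it up as planned.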